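How can cells seem to multiply without dividing? Stain a mixed rat brain culture with the lectin IB4, and you see round microglia clearly but can overlook branched ones. Activate the culture, the cells round up, and your count climbs, because cells that were always there have become visible.

Now take the reverse. Delete an enzyme that puts 3-O-sulfate on the cell-surface sugar heparan sulfate, and the probe antithrombin may stop binding. Most of that sulfate can remain, in arrangements that antithrombin ignores. In both cases, we mistake the recognizable portion for the whole.

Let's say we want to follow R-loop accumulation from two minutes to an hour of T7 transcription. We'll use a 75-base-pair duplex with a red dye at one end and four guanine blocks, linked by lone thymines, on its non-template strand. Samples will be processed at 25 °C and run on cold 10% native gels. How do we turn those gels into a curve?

Our target may change form as time passes, and a choosy detector would turn that change into an apparent change in quantity. Here the obvious detector is RNase H. You couldn't deduce this next part, so I'll tell you. A faster R-loop band comes first, containing a DNA G-quadruplex, and a slower one follows, with a quadruplex built from DNA and RNA. Brief digestion typically clears the slower but can spare part of the faster, particularly with loops this short. The faster is our branched cell, our ignored sulfate. Subtraction could invent a lag.

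So at each time, measure both bands in the undigested lane, and plot each, and their sum, over total DNA. Show that swapping GTP for 1 mM ITP plus 4 mM GMP removes both, that 7-deaza-GTP plus GMP removes only the slower, and that neither matches a quadruplex-only marker. And because resistance isn't found everywhere, time your own enzyme's digestion at 25 and 37 °C.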